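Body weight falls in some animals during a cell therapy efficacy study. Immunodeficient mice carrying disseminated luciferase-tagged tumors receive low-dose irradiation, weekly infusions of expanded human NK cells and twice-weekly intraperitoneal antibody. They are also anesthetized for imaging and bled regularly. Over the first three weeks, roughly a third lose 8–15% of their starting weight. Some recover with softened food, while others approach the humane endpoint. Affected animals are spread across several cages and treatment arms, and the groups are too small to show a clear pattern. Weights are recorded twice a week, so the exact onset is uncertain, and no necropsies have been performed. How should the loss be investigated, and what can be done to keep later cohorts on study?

The likeliest explanation is the combined burden of irradiation, anesthesia, bleeding and injections, given the spread across arms and the response to softened food. NK cell toxicity comes next, especially with IL-2 or IL-15 support, followed by tumor progression. Infection, injection injury and graft-versus-host disease from residual T cells are worth checking in animals that keep declining.

Start by weighing daily and plotting each mouse against its procedures, NK donor and tumor signal. Loss in mice that never received NK cells is the most useful clue, because it points to procedures or tumor. A dip in the first two weeks followed by recovery fits irradiation, while drops one to three days after each infusion implicate the cells. Steady loss with rising signal, especially in the skull or spine, suggests tumor. Graft-versus-host disease usually appears from about the third week, with expanding human CD3 cells in blood.

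Arrange with the veterinarian to necropsy the next animals reaching endpoint, alongside an unaffected mouse. Look for peritonitis and tumor, take a blood count and cultures, and fix lung, liver, gut, spleen and sternum. Test retained cell product for T cells, sterility and mycoplasma, and the antibody for endotoxin.

For later cohorts, use mice at least eight weeks old, randomize by weight as well as tumor signal, and give every arm diet gel or mash from before irradiation. Image weekly under brief isoflurane with warming, keep bleeds small, and avoid stacking procedures on one day. Agree on supportive care, such as warmed subcutaneous saline at 10% loss, while keeping the humane endpoints unchanged.

If the timing implicates irradiation, reduce it or omit it, since scid strains are radiosensitive and many lines engraft without it. For infusion-related loss, lower the cell or cytokine dose, and deplete CD3 cells if T cells are responsible. If your mice express human IL-15 to sustain the cells, also pilot washing the cells and culturing them without cytokines for the final two to four days, which lowers their activation and may prevent the drop. For tumor-related loss, reduce the inoculum. Should the cause remain unclear, run a small tumor-free pilot comparing procedures alone, added irradiation, and irradiation plus NK cells.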